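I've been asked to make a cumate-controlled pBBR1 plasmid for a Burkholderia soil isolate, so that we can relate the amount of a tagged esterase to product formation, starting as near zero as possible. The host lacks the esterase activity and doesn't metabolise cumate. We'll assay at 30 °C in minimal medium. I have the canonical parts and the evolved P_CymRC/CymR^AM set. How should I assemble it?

Loss of inducer would be the first worry in a soil organism, but this one doesn't consume it.

I'm more wary of picking a part because it has been evolved. A regulator that needs less persuasion to switch on can be less reliable at holding a gene off, wherever in the protein its changes sit.

For me, that would mean esterase escaping CymR^AM control and turning over substrate throughout my "zero" sample. I'd lose the very end of the curve that we want.

S110G and A171V do increase leak and narrow the cumate range on pBBR1 in Burkholderia. So I'll keep P_CymRC and the codon-optimized repressor gene, and put back both Ser110 and Ala171, the tightest tested combination. I'll blot it uninduced beside both parents, then compare its product with an esterase-free control, since a blank blot can hide activity. If the remainder matters, I'll integrate a single copy and retest.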